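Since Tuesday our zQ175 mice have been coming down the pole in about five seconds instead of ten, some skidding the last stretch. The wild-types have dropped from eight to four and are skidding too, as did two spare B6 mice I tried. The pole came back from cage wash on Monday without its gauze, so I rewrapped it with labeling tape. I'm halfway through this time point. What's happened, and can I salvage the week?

The tape is almost certainly the cause. It's much slicker than gauze, so the mice are partly sliding down, which explains why both genotypes sped up together and even your spare B6 mice skid. The tape times aren't usable, but you can probably save the time point.

1. Strip off the tape and adhesive, then rewrap with the same type of gauze, matching the old overlap and securing both ends.
2. Run the spare B6 mice. A controlled descent in roughly eight seconds confirms the fix. If they still skid, check for loose or damp gauze and cage wash residue.
3. Flag every trial run on tape and exclude it. Don't apply a correction factor, because sliding depends on weight and grip, which can differ by genotype.
4. Give the affected mice two or three days off, then retest. Give everyone the same two refresher descents first, since slipping can make mice hesitant.
5. Run the remaining mice alongside them with genotypes interleaved, and record who had the extra exposure so you can check for a practice effect.

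A few days' delay matters little in a model as slow as zQ175. If you can't retest, report only the gauze trials and treat the rest as missing in a mixed model. Afterward, keep the pole out of cage wash and store spare gauze with it.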